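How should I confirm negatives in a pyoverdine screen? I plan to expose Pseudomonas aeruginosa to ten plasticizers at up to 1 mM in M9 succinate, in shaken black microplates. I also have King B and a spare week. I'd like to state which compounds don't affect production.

Look at what a repeat in King B would leave unchanged. Measurements exposed to the same interference tend to err together. Optical muscle probes, for instance, can agree at two detector spacings while both probably underestimate oxygen loss, since both sample overlying fat.

For you, the common influence is the well. It may already suppress production, possibly through poor aeration, so inhibitors could look harmless twice.

Compounds that are negative in plates in both media can markedly lower pyoverdine in flasks, so use your week to change vessels. Shake 5 mL of M9 succinate in 50 mL Erlenmeyers at about 180 rpm, with matched plates alongside. Test every negative at the highest dose that leaves growth normal, with three biological replicates and compound-only blanks. Compare signal per unit density against each format's own solvent controls before calling anything inactive.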